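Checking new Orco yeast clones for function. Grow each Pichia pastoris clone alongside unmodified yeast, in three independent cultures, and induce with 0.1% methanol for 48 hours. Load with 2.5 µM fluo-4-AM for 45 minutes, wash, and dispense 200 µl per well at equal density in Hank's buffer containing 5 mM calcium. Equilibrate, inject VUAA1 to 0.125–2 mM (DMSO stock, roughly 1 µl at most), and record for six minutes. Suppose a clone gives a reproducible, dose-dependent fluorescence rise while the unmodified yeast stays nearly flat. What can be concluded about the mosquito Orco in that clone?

I want to know whether anything besides Orco could brighten the clone while leaving unmodified yeast flat.

I'll start with DMSO, which can disturb membranes and raise calcium. About 1 µl in 200 µl is at most 0.5%, which yeast generally tolerate well, and the unmodified cells receive the same amount. To explain the result, that little solvent would have to act strongly and selectively on the clone. That seems unlikely even if the injected volume rises with dose, and a matched vehicle well would settle it cheaply.

VUAA1 itself is hydrophobic and may precipitate toward 2 mM, scattering light or stressing membranes. Optical effects would appear in both strains at equal density, however, as would general toxicity. Limited solubility could distort the top of the curve and any EC50, but it wouldn't readily create a clone-specific response.

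Then I consider whether the control is flat simply because it reports calcium poorly. Fluo-4-AM enters cells and is trapped by esterases, although yeast can load it inefficiently. Both strains share the methanol exposure, loading, washing and 5 mM calcium, so I have little reason to expect only one to load. Making a foreign membrane protein could leave the clone somewhat leakier, but that would mainly raise its baseline. A reproducible, graded response to a known Orco agonist is much more simply explained by the channel, which can open without a partner odorant receptor.

I would conclude that this clone expresses functional Orco that responds to VUAA1 by raising intracellular calcium, most likely through influx across the plasma membrane. It is reasonable to take the clone forward. Loss of the signal in calcium-free buffer or with an Orco antagonist would strengthen the mechanism. The result doesn't establish odorant sensitivity, which needs a tuning receptor, and I would treat any potency estimate as specific to this yeast assay.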